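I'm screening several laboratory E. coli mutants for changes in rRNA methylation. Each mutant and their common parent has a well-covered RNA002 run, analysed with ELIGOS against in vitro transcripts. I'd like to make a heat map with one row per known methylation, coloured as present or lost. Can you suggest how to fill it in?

Colouring every uncalled site as lost is the usual approach, but it marks even wild type as defective. Add a third colour for undetermined, and fill in the parent's column first. Wherever both parent and mutant lack a call, use that colour. Expect this for the three m5C sites, m4Cm1402 and m6A1618.

Decide row by row, since m6A2030 normally does appear despite sharing A1618's chemistry. A mutant missing it is a candidate for reduced RlmJ methylation, pending a site-specific assay. Experience elsewhere is mixed, so verify these expectations against your parental column.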